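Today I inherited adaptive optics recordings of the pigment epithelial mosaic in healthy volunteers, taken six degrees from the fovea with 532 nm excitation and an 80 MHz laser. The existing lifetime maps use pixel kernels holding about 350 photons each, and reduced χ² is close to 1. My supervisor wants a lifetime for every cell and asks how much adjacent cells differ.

With only 350 photons, each kernel has nearly empty late bins, however good χ² looks. I should expect longer lifetimes once I pool by cell. Better sampling of the slow tail is a plausible reason, though unproven in retina.

I'll outline complete cells, discard one-pixel borders, and add up the raw histograms. Each sum with 300 photons or more gets a biexponential maximum-likelihood fit, giving τm = a₁τ₁ + a₂τ₂ with normalized amplitudes.

Reports from elsewhere disagree, so I'll measure the paired difference from the old maps myself. Then I'll randomly thin each cell to 350 photons and refit, looking for a drop in τm. I'll also try Bayesian fitting, since the gap may depend on the estimator.

For adjacent cells, separate amplitudes and time constants will still be too unstable. I'll compare phasors from each histogram h(t), using g = Σh(t)cos(ωt)/Σh(t), s = Σh(t)sin(ωt)/Σh(t), and ω = 2π × 80 MHz. A believable difference should appear in both forward and backward scans.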